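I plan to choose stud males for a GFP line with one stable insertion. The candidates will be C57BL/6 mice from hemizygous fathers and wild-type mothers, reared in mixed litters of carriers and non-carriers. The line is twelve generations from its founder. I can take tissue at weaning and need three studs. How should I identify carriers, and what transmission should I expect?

Mosaicism often upsets such predictions, but that is a founder's problem, and your males will have inherited their insertion.

You will be assigning a marker to individuals that developed beside other sources of it, and a marker that moves can be credited to the wrong owner. In PET imaging, radioactive metal shed by dying cells settles in bone and suggests that the cells went there. Among marmosets, which swap blood stem cells in the womb, a non-carrier can have PCR-positive blood and skin, and apparently even fluorescent sperm. They need PCR on sperm and on fibroblasts depleted of blood cells.

That confusion requires a shared fetal circulation, however, and mouse littermates each have their own. Take an ordinary ear punch at weaning and run transgene PCR directly, with your usual host-gene, positive and negative controls. Keep three positive males, and expect each to pass the insertion to about half his pups.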